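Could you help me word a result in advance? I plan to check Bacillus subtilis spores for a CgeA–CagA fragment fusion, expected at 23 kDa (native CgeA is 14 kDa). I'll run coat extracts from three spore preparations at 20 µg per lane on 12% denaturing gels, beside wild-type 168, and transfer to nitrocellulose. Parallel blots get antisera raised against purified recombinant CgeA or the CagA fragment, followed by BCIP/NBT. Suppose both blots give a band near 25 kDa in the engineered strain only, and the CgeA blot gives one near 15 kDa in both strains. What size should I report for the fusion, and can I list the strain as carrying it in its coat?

Let's follow the fusion from the mother cell to the purple band. It is made late in sporulation, and it can either assemble onto the spore or stay behind in mother-cell material. Could we be detecting leftovers? Unassembled soluble protein is lost during ordinary spore washing, so we would need appreciable debris or adhering aggregates in all three preparations. With clean, released spores, that is much less likely than a crust protein reaching its usual destination.

Next we extract the coat. Cross-linked fusion may stay in the pellet, and some may be clipped, perhaps contributing to the 15 kDa band. However, the intact native gene would explain that band, and wild type shows it too. Such losses would affect an estimate of copies per spore, but they would not create a larger, strain-specific band recognised by both antisera. The wild-type lane also argues against cross-reaction with an ordinary coat protein, and a native CgeA dimer would not explain the CagA signal.

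Then we run the gel, transfer and develop. Both proteins are in a workable range for a 12% gel and nitrocellulose, and colour development affects intensity without moving the bands. Could the extra 2 kDa mean a modification or a wrong product? It is a difference of about 9%, within ordinary variation from markers, charge and SDS binding. Native CgeA runs about 7% high too, and the observed 10 kDa shift agrees with the predicted 9 kDa.

So we can list the strain as carrying the fusion in its coat, and we should give both sizes: "A protein with an apparent mass of approximately 25 kDa (predicted, 23 kDa) was detected by both anti-CgeA and anti-CagA sera in coat extracts from three preparations of the engineered strain, but not from wild-type 168." Claiming surface exposure would additionally require staining intact spores.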